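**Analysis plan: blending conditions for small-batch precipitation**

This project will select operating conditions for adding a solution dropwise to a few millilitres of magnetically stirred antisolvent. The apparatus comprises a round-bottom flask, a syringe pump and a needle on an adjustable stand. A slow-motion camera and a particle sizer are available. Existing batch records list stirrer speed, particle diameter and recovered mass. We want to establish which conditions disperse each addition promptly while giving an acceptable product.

Mixing times at this scale depend jointly on stirring and on how far the drop falls. With adequate circulation, a few centimetres can shorten them about five- to eightfold, against three- to fivefold for doubled speed. With sluggish circulation, the fall may achieve nothing. Evidence for these magnitudes is narrow, so we will estimate them in our own flask.

**Design.** We will test clamped heights of 0, 2 and 4 cm above the liquid at 200, 400 and 800 rpm, with four replicates per combination.

**Outcome.** Acidified methyl red and thymol blue will receive one drop containing equivalent base, filmed at 240 frames per second through a backlit, flat-sided bath. We will calculate the standard deviation of normalised green intensity within a fixed region. Mixing time ends when this completes 95% of its approach to the final ten-frame mean.

**Primary analysis.** Height effects will be reported separately at each speed, because averaging would conceal their dependence on stirring. Conditions separated by less than replicate scatter will remain unranked.

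**Selection.** Size, polydispersity and yield will decide the final setting, which we will recheck under sustained feeding.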